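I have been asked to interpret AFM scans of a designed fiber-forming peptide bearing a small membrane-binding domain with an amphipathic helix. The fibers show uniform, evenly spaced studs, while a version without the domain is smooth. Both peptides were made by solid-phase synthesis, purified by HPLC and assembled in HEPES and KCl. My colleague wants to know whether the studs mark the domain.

I'll start by measuring stud height, spacing and volume against the smooth fibers, because the deletion comparison can be read directly here.

I would hesitate if these had been expressed in E. coli. Membrane-binding proteins can apparently hold host lipid through detergent, salt and successive affinity columns. That cargo can repeat like a domain and vanish with the same deletion, so each construct then needs a lipid assay. These peptides, however, were chemically synthesized and assembled in plain buffer. They never met a membrane or detergent, so there is no reason to extract or strip them.

I'll scan independent assemblies of both versions at matched force and confirm that the underlying fiber is unchanged. After allowing for tip broadening, I'll compare stud volume with about 1.2 nm³ per kDa, multiplied by the number of domains expected per repeat. If those agree, I'll assign the studs to the domain and send my colleague the height profiles.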